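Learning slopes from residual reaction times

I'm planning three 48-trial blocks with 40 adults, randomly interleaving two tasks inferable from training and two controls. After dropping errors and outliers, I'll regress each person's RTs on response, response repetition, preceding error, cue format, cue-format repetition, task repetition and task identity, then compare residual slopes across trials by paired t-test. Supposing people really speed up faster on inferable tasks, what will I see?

Let's draw two lines of reaction time against trial number, both falling, with the inferable line falling more steeply. We have 144 trials per person, or about 72 per condition before exclusions, and we want to know what the regression does to those lines.

We might worry first about task identity, since it determines which tasks are inferable. But that regressor subtracts one constant from each task. It moves each line vertically without changing its tilt, and neither trial number nor its interaction with task is in the model. Random interleaving spreads the tasks over the session, so their means absorb very little of the learning trend.

Next we ask whether correlated nuisance variables could make the correction unstable. Task, cue-format and response repetition may overlap somewhat, making their separate coefficients less certain. However, residuals depend on the combined fitted value, which remains stable even when the credit is hard to divide among predictors. To erase our effect, the predictors would together have to track the difference between conditions over time. Preceding errors may decline with practice, but the randomised variables should track time only by chance. With around ten parameters and well over a hundred trials, we would expect a loss of roughly several percent of the slope difference.

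So we should see a more negative residual slope for inferable tasks than for controls, and the paired t-test addresses that difference, with significance depending on its size relative to variation between people. For 40 adults, a standardised paired effect of about 0.45 gives roughly 80% power. Because each task's residuals are centred on zero, the fitted lines will cross near the middle of the session, with inferable tasks above controls early and below them late. That crossing comes from centring and does not mean that inferable tasks were initially slower.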